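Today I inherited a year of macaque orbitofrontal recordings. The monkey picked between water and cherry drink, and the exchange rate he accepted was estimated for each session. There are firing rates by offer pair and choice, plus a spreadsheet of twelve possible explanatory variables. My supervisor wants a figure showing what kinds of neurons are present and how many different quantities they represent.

That is really two questions, and I should answer them separately.

For identity, I'll group sessions with the same trial types and similar exchange rates. After centring responses and variables and scaling them to length one, I'll add sign-flipped responses and run spherical k-means across cluster counts, checking against category-free simulations. Each variable subset provides a second partition, by nearest signed variable in cosine terms. Adjusted mutual information (AMI) scores how well the partitions agree.

For number, it is tempting to read off the AMI peak. But chosen value correlates with the offer values and moves with his exchange rate, so real clusters probably fuse. Chance correction also works against larger sets. I could plausibly see only half the variables that regression supports. That is a thinly supported expectation, and I cannot just double the answer.

Instead, I'll grow a regression model until another variable explains less than an additional 5% of responses. I'll also plant known variables in synthetic data with realistic correlations, noise and drift to measure recovery. The figure will show every size's best subset, with the peak labelled conservative.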